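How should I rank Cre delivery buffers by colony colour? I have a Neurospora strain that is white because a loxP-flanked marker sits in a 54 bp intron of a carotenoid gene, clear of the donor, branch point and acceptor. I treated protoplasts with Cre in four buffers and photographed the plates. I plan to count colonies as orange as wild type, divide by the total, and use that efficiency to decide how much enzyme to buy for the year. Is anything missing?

Your count could underestimate excision and inflate the order. Cre leaves a 34 bp loxP behind, which can weaken a gene from within a short intron despite intact splice signals. True excisants may therefore colour late and stay pale.

Rebuild with the cassette about 7 bp upstream of the start codon, deleting nothing. It should still block colour, while its remnant is often nearly harmless. Meanwhile, count by PCR. Results are mixed between labs, so grow confirmed excisants beside wild type before setting your scoring day and colour threshold.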